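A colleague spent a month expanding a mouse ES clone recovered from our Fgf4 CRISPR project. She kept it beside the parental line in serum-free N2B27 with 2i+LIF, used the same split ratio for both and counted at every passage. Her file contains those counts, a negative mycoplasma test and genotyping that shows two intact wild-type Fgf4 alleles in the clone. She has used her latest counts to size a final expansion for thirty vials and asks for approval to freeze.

Her plan is sound. A clone from this project deserves a look at its medium, because cells lacking Fgf4 can suffer a severe loss of proliferation over extended serum-free culture in 2i+LIF, even with MEK already suppressed. The evidence is only a practical observation from one laboratory, but we would maintain a null clone with 10% fetal bovine serum and return it to serum-free medium at least a day ahead of experiments.

Her clone has two wild-type alleles. Going through the editing procedure has not deprived it of FGF4, so the parental medium and schedule were the right choice. Adding serum to this expansion would serve no purpose.

Her way of sizing the bank is also correct. With a recent fold expansion of F per passage, she needs to seed at least N/F^k cells to harvest N after k passages, with a little extra for handling losses. She should finish in the same medium, freeze the thirty vials and mark them clearly as wild type.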